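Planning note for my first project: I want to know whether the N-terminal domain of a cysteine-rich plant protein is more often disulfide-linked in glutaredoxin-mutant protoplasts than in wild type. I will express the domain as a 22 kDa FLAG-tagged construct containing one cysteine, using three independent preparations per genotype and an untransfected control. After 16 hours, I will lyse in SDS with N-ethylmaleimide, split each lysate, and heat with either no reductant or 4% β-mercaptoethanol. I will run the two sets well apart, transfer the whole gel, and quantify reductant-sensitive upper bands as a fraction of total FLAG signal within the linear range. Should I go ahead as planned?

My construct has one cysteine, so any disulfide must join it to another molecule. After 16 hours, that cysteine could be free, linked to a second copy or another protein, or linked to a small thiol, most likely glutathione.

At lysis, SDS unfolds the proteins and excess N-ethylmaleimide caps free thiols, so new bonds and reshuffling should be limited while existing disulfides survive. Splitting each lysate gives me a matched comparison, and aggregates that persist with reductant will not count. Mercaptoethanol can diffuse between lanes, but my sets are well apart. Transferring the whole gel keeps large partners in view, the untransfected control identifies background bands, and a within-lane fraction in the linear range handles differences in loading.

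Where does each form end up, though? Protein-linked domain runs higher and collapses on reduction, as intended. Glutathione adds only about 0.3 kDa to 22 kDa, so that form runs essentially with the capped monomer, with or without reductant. Does that matter for my question? Glutathionylation could change in a glutaredoxin mutant, but I am asking how often the domain is joined to another protein. A molecule carrying glutathione has no protein partner, so the monomer pool is the right place to count it.

Could the upper bands themselves conceal a difference? In the cysteine-rich parent they might, because a subunit held by one disulfide and a subunit held by several would both run as oligomer, and heavy crosslinking might be hard to undo. My construct can have only one bond or none. Each additional molecule that becomes linked moves its signal from the monomer to an upper band, so the non-reduced lane reports the fraction I want directly. Releasing it means breaking a single bond in a heated, denatured protein, and 4% mercaptoethanol, about 0.57 M, is a large excess over both that bond and the usual amount of N-ethylmaleimide. Intermediate or stronger doses would add nothing.

I will go ahead as planned, comparing the fraction of domain disulfide-linked to protein partners across the three preparations of each genotype.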